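Dear student,

A little of the surfactant Silwet helps Agrobacterium deliver reporter genes into cotton seedlings, but it also turns up the plant's wound genes. Bacterial strains that give more signal, for reasons unknown, provoke more of this response too. A promoter's apparently normal activity can therefore partly reflect the inoculation. Getting DNA into living material can change the behaviour you hoped to observe.

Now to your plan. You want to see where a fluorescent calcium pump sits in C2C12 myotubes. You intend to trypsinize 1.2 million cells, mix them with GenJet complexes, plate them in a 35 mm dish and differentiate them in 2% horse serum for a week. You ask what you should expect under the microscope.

You too are delivering DNA just before asking cells to behave normally, and cells coping with an insult tend to neglect their other work. Trypsin and concentrated polymer are your inoculation, and fusion is the behaviour at risk. Expect many rounded cells and a few small, dim myotubes, which you might wrongly blame on the tagged pump. Stress is probably responsible, though that is unproven.

In cotton, gentleness costs signal. Happily, here the gentler route gives more. Leave the myoblasts attached and grow them to about 95% confluence. Mix 2 µg plasmid with 8 µL GenJet in 200 µL serum-free DMEM and wait 15 minutes. Replace the dish's medium with another 200 µL of serum-free DMEM, just enough for coverage, and drip on the complexes. After 20 minutes at 37°C, add 2 mL growth medium. Rinse and switch to differentiation medium 3.5 hours later.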